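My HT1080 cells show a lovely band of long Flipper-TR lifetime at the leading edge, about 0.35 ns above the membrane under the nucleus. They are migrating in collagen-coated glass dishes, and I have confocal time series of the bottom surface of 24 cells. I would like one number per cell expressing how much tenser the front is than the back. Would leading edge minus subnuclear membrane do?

Use the retracting end as your reference. Look closely and you will probably find a narrow band there too. On glass, the outermost 1–2 µm reads high regardless of protrusion, apparently because the section catches unattached membrane with a lifetime about 0.25 ns longer. Your subnuclear region lacks this contribution, so a sizeable share of the 0.35 ns may be unrelated to migration.

Assign front and back from edge movement. At each end, draw a region reaching 10 µm inward from the outline, matching their shapes so that each contains a similar fraction of border. Then calculate Δτ = mean front lifetime − mean rear lifetime. The two borders approximately cancel.

Also plot lifetime against distance from each edge. A protrusion-driven gradient keeps falling for 10 µm or more, whereas the rear should settle within a few micrometres. If both ends settle quickly, the band alone is no evidence of such a gradient. Expect little asymmetry in weakly polarized cells, and treat Δτ as approximate, because thin lamellipodia can mix upper and lower membranes farther in.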